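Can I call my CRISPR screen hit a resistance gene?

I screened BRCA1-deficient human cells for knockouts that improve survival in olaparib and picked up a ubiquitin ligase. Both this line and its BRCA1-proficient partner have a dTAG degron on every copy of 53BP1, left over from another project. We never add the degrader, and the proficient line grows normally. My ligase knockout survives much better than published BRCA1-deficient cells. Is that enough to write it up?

Best answer: Not yet, because your screen contained an extra mutation. A degron can reduce protein abundance without any degrader, and losing 53BP1 is a known route to olaparib resistance in BRCA1-deficient cells. Proficient cells may barely notice the same shortage, so sharing the tag does not cancel its effect. Many tags are harmless, but yours needs testing.

1. Blot untreated tagged and untagged cells at matched cell cycle stages with an antibody to 53BP1 itself. An anti-tag antibody cannot see your reference.
2. Measure survival of control, BRCA1-deficient, ligase-deficient and doubly deficient cells, each with and without the tag. Begin with the untagged double and the tagged BRCA1 single.
3. Within each background, subtract BRCA1-single survival from double-mutant survival, using independent cultures to estimate uncertainty. Published values cannot supply that baseline.

Credit the knockout if resistance persists with native 53BP1. If the tagged single already resists, the tag is a suppressor, and if resistance needs both changes, report a joint effect. Restoring normal 53BP1 levels should reverse any rescue caused by low dosage.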